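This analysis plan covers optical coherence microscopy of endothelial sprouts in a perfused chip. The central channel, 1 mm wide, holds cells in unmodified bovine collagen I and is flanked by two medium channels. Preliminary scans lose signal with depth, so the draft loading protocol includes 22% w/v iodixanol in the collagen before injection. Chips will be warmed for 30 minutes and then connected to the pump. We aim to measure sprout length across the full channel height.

Load the collagen and cells free of iodixanol, and deliver it through the side channels only after the matrix has set. Under the draft protocol, the pump would probably flush out liquid collagen. Fibril formation can fail at just 3% iodixanol, about a seventh of the planned amount, although the ability to gel returns on removal.

Chips will therefore spend 30–60 minutes at 37°C before receiving isotonic iodixanol medium. We will renew that medium two or three times and keep it present during scanning. Equilibration takes approximately distance squared divided by diffusivity, estimated at an hour for 1 mm. We will start at 22%, giving an index near 1.37, and adjust for depth signal while keeping sprouts visible.

Whether formed fibrils tolerate this exposure is untested. A cell-free pilot will compare collagen with no additive, with iodixanol added after setting, and with iodixanol added beforehand. Solidity will be scored by tilting companion gels, since weak scattering could mean either good matching or absent fibrils. Sprout lengths will be analyzed only where the matrix stays intact and the cells remain viable and spread.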